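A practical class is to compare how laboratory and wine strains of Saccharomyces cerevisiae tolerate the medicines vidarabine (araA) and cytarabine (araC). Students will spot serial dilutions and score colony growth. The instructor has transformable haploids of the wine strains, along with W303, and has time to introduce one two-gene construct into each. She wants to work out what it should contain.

The choice follows from the route to a faint spot:

external drug → internal drug → monophosphate → triphosphate → impaired replication.

In a simple linear model, let C be external concentration, p the rate constant for membrane exchange and k that for the first phosphorylation. At steady state, activation proceeds at J = Cpk/(p + k).

When k is much smaller than p, J is approximately Ck. Extra transport then achieves little, while extra kinase activity helps directly. This describes W303 on defined medium lacking thiamine, adenine, uracil and leucine.

Each drug has its own k. Human deoxycytidine kinase (DCK) favours araC and handles araA poorly, so combining it with a transporter could leave araA weakly activated. The second gene should therefore be human adenosine kinase (ADK).

She should integrate ADK and DCK, correct any auxotrophies, use that medium and titrate from roughly 10–20 μM beside kinase-free controls. Blots should confirm comparable expression. Sufficiency is established only in W303, so each wine strain needs a pilot, with hENT1 added if it responds weakly despite expressing both enzymes.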